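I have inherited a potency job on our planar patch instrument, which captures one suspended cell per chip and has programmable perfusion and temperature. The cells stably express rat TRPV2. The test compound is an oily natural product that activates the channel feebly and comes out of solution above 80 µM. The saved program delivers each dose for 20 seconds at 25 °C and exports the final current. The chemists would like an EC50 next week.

The essential change is to the temperature program: I need one excursion to about 60 °C in plain buffer, followed by dosing at a steady 42 °C. The excursion sensitizes rat TRPV2. If I then returned to 25 °C, I could get larger currents that were still developing minutes later, and the software would fit unfinished responses. Staying warm, below the heat activation threshold, should let them settle. Solubility rules out simply pushing the dose.

First I must verify that the chip can deliver these temperatures at the cell and keep its seal. Otherwise, the job moves to a pipette rig.

I will load calcium-free solutions, with EGTA at 5 mM externally and 10 mM internally, and use a fresh chip and unheated cells for every run. After gaining access at 25 °C, I will clamp at −70 mV and run the heat ramp at 5 °C/s, looking for a sharp inward current around 55 °C. Once the perfusate is at 42 °C, the holding potential becomes 0 mV, with a sweep from −100 to +100 mV at 0.4 V/s each second.

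When that baseline is steady, I will give 10, 25, 50 and 80 µM, filling in the steep region after a pilot. The 20-second timer has to go, because each dose must last until the trace is flat. Solvent-only runs and parental cells get the same heating so that I can recognize drift and leak.

For each voltage extreme, I will subtract the warm, primed baseline and fit I = Imax/[1 + (EC50/c)^h], with concentration c and Hill coefficient h. The chemists get an apparent EC50 for heat-primed channels at 42 °C, or "unresolved" if the top doses still climb steeply. The procedure has little validation across agonists, so my pilot must show that this compound actually settles.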